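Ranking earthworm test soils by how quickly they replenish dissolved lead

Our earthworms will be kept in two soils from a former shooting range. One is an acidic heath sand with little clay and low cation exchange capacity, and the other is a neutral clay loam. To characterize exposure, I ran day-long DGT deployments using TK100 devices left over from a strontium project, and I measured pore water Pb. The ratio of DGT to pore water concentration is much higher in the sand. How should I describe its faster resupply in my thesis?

Your higher ratio comes from a proton-releasing resin sitting against a soil with very little ability to neutralize acid. The sand may not have faster resupply at all.

TK100 binds cations by exchanging them for protons. These can apparently dislodge sorbed Pb, so the device collects metal that it has itself released. Relative to Chelex, the ratio may be about threefold higher in better buffered soil and about tenfold higher in something like your sand. Such an uneven bias could create the whole difference between your soils, or even reverse their order.

Before ranking them, do the following.

1. Put Chelex devices on fresh portions of both soils, with TK100 devices in parallel at the same water content, temperature and duration. Sample the pore water again.
2. Convert each eluate concentration ce to bound mass with M = ce(Vlayer + Veluate)/fe. Use the binding layer and eluate volumes, and the recovery fe that belongs to that resin and eluate fraction.
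3. Work out cDGT = MΔg/(DAt) from the diffusion layer thickness Δg, the Pb diffusion coefficient D, the window area A and the exposure time t.
4. Divide cDGT by pore water Pb to get R.
5. Rank the soils on Chelex R, reading values around 0.2 as limited resupply. A clear TK100 excess points to mobilization. So does R above 1, barring measurement error, although staying under 1 proves nothing.
6. Measure each soil's acid buffering, and compare pH against the sampler window with pH farther away. This is worth doing because acidification in soil is so far inferred rather than directly observed.

Should a repeat be impossible, call both existing values upper bounds and leave the soils unranked. The rough factors above are too dependent on the soil to serve as corrections. Your remaining TK100 devices are best saved for Sr and isotope ratios.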